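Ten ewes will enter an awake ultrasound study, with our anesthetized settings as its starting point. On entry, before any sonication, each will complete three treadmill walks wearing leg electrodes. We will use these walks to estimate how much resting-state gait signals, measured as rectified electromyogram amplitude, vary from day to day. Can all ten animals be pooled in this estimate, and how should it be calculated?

Carrying settings from unconscious to conscious subjects raises a flag, because it can uncover reactions that anesthesia hid. Most awake sheep shake their heads or move suddenly at such intensities, which contaminates muscle recordings and usually forces a reduction to about a third.

That may well happen later in this study. To affect your estimate, though, an exposure would have to come before or during the walks, and every walk precedes the first sonication. No ewe needs separate treatment on that account, so analyse them as usual.

1. Average rectified amplitude over 30-second segments of steady walking, then over each walk.
2. Express each walk as a percentage of that ewe's mean.
3. Calculate each ewe's variance, average across all ten, and report the square root.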